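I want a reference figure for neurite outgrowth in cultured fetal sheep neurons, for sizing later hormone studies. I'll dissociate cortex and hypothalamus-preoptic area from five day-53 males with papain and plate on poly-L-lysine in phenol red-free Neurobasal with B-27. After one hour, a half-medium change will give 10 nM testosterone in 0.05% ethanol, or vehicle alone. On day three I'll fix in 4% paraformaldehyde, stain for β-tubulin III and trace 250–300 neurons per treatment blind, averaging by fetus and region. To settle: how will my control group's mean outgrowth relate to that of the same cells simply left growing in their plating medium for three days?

Neurite extension in these cultures depends mainly on attachment to poly-L-lysine and on the support supplied by Neurobasal and B-27. The vehicle controls differ from undisturbed cells only by one half-medium change and a little ethanol. After just one hour, most viable cells have attached, but they have barely conditioned the medium or begun to extend processes, so a gentle exchange takes little away.

Ethanol can alter neurite growth and cell body size, so the dose is worth working out. At 0.05% by volume it is roughly 9 mM, given once and tending to fall through evaporation. Clear effects on cultured neurons generally involve sustained exposure to tens of millimolar or more. Any shift here should be small beside the variation among five fetuses. The testosterone wells receive the same amount, so the hormone comparison is also matched.

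The control mean should therefore be essentially the same as that of cells left in plating medium. I can use each region's vehicle mean and its between-fetus standard deviation as the reference for sizing later studies.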